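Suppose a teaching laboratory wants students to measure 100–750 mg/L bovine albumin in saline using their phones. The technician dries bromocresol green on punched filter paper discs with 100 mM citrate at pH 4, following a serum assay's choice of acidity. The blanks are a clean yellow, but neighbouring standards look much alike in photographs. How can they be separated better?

Remake the discs with 2.5 mM dye in 10 mM citrate at pH 5. The acidity that keeps a solution blank yellow can cut the slope on paper two- to threefold, and strong buffer can flatten or bend the response. The evidence is narrow, so calibrate pH 4, 5 and 6 together in triplicate, reading the red channel at 15 minutes. Choose by slope, linear range and detection limit, even if the best blank is greenish. Then vary the citrate strength, adding no more than the samples require.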